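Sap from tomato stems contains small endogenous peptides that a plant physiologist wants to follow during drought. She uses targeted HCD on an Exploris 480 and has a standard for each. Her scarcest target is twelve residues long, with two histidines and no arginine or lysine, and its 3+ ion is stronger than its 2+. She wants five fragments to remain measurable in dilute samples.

Protons in excess of a peptide's Arg, Lys and His count move readily and can promote backbone cleavage. Three charges minus two histidines leaves one such proton. Gentle collisions can therefore yield several abundant, specific fragments, so even the fifth strongest need not peak in the twenties. Start at a normalized energy in the mid-teens, half the default 30 and possibly ten below the 2+ optimum. Because evidence for that offset is sparse, sweep both charges from 4 to 42 and maximize the fifth strongest fragment's absolute intensity.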